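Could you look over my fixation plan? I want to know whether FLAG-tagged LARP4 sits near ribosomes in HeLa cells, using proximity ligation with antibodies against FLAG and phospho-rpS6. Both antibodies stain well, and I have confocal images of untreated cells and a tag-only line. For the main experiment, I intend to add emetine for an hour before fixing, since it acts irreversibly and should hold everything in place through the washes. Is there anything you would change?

Each dot arises where your two epitopes lie close together at fixation. Emetine holds ribosomes on mRNA, but a regulator that needs active translation may leave before you fix. Both emetine and strong, prolonged cycloheximide can lower the signal while inducing eIF2α phosphorylation, a marker of initiation arrest.

Start instead with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, and fix promptly. Include vehicle-only coverslips, since fixation alone may suffice. Blot matching cultures for phosphorylated and total eIF2α. Also measure FLAG-LARP4 and phosphorylated and total rpS6, because epitope abundance affects counts.

From dots per cell, calculate (treated − tag-only)/(vehicle − tag-only). Keep the treatment if this is near one and eIF2α phosphorylation stays at baseline. Otherwise, shorten it, dilute it or drop it.

To test translation dependence, run separate arms with puromycin and with cycloheximide at 200 µg/ml for one hour, expecting fewer dots if translation is required. Confirm on sucrose gradients that LARP4 follows polysomes after mild cycloheximide and leaves after puromycin.

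This advice rests on one protein, so let your controls decide for LARP4.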